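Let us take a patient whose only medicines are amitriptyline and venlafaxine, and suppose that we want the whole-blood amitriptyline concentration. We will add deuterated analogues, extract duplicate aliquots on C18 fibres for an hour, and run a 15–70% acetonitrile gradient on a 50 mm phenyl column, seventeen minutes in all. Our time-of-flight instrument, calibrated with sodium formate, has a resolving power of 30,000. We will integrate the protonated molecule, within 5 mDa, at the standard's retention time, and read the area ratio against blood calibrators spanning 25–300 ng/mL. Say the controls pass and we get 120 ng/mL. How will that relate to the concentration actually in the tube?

We expect the fibre to extract both drugs, and both give protonated molecules at nominal m/z 278, so we should ask whether venlafaxine could be counted as amitriptyline. Their exact masses are 278.190 for amitriptyline and 278.211 for venlafaxine, about 21 mDa apart. At a resolving power of 30,000, each peak is about 9 mDa wide at half height, so virtually none of the venlafaxine signal falls within our 5 mDa window. We also separate them in time, since the more polar venlafaxine elutes well before amitriptyline. Their main metabolites have lost a methyl group or gained oxygen, which puts their protonated molecules far outside the window.

Our deuterated standard compensates for variation in extraction and ionisation, our calibrators share the blood matrix, and the reading lies well within their range. With the controls passing, we can take 120 ng/mL as the whole-blood amitriptyline concentration in the tube, within ordinary assay uncertainty of roughly 10–15%.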